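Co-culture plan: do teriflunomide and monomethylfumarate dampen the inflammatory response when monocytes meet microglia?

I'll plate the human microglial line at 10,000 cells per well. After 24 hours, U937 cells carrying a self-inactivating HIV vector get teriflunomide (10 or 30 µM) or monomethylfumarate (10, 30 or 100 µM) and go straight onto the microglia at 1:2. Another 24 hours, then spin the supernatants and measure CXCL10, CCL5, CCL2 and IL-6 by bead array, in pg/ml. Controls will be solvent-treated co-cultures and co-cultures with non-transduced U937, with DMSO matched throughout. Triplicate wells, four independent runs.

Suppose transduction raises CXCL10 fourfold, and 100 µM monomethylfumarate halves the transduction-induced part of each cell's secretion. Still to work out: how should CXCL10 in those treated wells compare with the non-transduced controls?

I'll set CXCL10 in the non-transduced co-cultures to 1. Transduction with solvent alone brings it to 4, made up of 1 unit of baseline secretion and 3 induced units. Monomethylfumarate halves only the induced part, leaving 1 + 1.5 = 2.5.

That is secretion per cell, whereas the bead array measures what the whole well has released. Could the drug kill enough U937 cells or microglia to pull the concentration well below this? To bring 2.5 down even to 2, I would have to lose a fifth of the secreting cells from the outset, or roughly twice that by the end if they died gradually, since CXCL10 already released stays in the medium. That is unlikely with 100 µM monomethylfumarate over 24 hours. Dimethyl fumarate at this concentration would worry me because it enters cells readily and rapidly depletes glutathione, but the monomethyl ester is charged at culture pH, much less reactive towards thiols and generally tolerated at this exposure. Teriflunomide can slow proliferation, but it is absent from these wells. Seeding, incubation time and DMSO are matched, so I expect similar cell numbers, and the per-cell ratio should carry over to pg/ml.

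For illustration, if non-transduced controls read 200 pg/ml, transduced solvent controls should read 800 pg/ml and treated wells about 500 pg/ml. Halving the induced response therefore appears as a 37.5% fall in total CXCL10. I'll average the triplicates and calculate these ratios within each of the four runs.

CXCL10 in the wells given 100 µM monomethylfumarate should be **about 2.5 times the non-transduced control level**.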